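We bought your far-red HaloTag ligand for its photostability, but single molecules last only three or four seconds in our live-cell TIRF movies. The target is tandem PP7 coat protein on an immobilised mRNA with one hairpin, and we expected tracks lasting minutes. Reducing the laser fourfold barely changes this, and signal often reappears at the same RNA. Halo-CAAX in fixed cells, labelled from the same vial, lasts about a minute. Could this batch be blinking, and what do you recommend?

Blinking is unlikely to be the main cause. Despite binding tightly in vitro, tandem PP7 coat protein can leave a hairpin within a few seconds in live cells, and the returning signal is most likely another labelled molecule taking its place. Bleaching, and most blinking, would change with a fourfold drop in laser power, and the same vial lasts about a minute on Halo-CAAX.

To rule out a smaller contribution from the dye, fix your PP7 cells with 4% formaldehyde for 10 to 15 minutes and image them at the same settings. If spots on the RNA now last about as long as Halo-CAAX, exchange is the likely explanation. Since fixation changes the dye's environment, you can also check sparsely labelled H2B-Halo in live cells using inclined illumination. If that also flickers off within seconds, send us the lot number and movies. A hairpin mutant with roughly tenfold weaker affinity is another good test, as it should shorten the visits if they end by dissociation.

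For tracks lasting minutes, we recommend 12 to 24 hairpins, which keep the RNA lit while individual proteins exchange. For a residence time, keep the single hairpin, label sparsely with about 1 nM ligand, and track the RNA in a second colour. Frames of 100 to 200 ms will resolve the visits well. Treat each appearance as a separate binding event, since bridging gaps merges different molecules and inflates the dwell.

If one molecule must stay attached for minutes, you will need a more stable or covalent RNA tag, along with spaced exposures to stretch the dye's one-minute lifetime.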